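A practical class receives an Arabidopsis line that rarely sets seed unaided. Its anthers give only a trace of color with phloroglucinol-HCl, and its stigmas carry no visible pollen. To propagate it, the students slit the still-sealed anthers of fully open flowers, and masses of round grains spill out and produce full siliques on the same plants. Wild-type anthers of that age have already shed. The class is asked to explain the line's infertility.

Question 1. What would a hasty answer based on color alone get wrong?

It would treat a pale anther as a closed one. Phloroglucinol responds chiefly to coniferaldehyde residues, so an anther can lose its color, keep its lignin and open normally, yet yield little because the grains have aborted. That risk arises whenever opening and contents have gone unexamined.

Question 2. Does that risk apply to this line?

It does not, because propagating the plants revealed both. The anthers were sealed when they should have been open, and they held plenty of pollen. The full siliques also show that the grains and pistils function.

Question 3. What should the students conclude and present?

They should give the straightforward answer that failed dehiscence traps functional pollen. They should photograph mutant and wild-type anthers of equal age, and compare seeds per silique with and without slitting on at least three plants. They can add that the weak color suggests altered lignin content or composition.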